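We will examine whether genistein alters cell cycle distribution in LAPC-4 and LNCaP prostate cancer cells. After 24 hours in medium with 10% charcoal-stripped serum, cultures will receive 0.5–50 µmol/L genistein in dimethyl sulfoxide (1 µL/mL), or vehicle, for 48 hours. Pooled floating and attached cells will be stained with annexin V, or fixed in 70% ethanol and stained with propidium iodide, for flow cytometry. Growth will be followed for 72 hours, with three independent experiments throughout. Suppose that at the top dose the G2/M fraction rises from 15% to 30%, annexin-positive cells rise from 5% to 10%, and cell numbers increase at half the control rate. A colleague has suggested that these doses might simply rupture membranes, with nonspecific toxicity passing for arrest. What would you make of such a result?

The natural reading is that 50 µmol/L genistein slows proliferation, with cells accumulating in G2/M and a small increase in death.

Membrane rupture would undermine this if enough cells were being destroyed to account for the slower growth, or if selective loss of G1 and S cells left the survivors enriched for G2/M. The annexin data address both possibilities. Annexin V enters ruptured cells and binds phosphatidylserine on the inner face of the membrane, so the positive fraction includes leaky cells as well as apoptotic ones. Floating cells are collected too, so detachment does not hide the damage. Even so, 90% of treated cells remain negative, against 95% of controls.

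That difference is far too small. Removing an extra 5% of cells, all from outside G2/M, would raise the G2/M fraction from 15% to only about 16%. Reaching 30% by selective killing would require losing about half the population, which fits poorly with so few damaged cells in a culture that is still expanding. Membrane rupture also offers no reason for cells to collect with a doubled DNA content. The solvent, at 0.1%, is shared with the controls.

The straightforward interpretation holds. At the top dose, genistein is mainly cytostatic, producing a partial G2/M arrest or delay and halving the growth rate, with a modest rise of five percentage points in cell death.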